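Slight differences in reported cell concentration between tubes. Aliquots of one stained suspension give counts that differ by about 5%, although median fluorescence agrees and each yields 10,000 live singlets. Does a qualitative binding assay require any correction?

No correction is needed. A difference of about 5% between aliquots is ordinary variation from pipetting, cell settling and the instrument's volume measurement. Your readout is fluorescence per cell, and because the aliquots were stained as one suspension, they all had the same exposure to ligand. The medians agree, and 10,000 live singlets per tube is ample for a qualitative comparison.

Carry on with the same gates and settings, resuspend each tube just before acquisition, and report the histograms or medians against your negative control without scaling them to cell concentration.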